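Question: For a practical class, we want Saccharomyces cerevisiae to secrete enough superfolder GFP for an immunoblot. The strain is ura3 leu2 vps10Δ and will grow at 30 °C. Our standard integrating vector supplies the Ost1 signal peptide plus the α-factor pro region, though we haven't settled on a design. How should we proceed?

Best answer: That vector pairs two helpers with overlapping benefits, and a redundant helper can become a net cost. The pro region mainly rescues this GFP's posttranslational entry into the endoplasmic reticulum, which cotranslational Ost1 makes unnecessary. In wild-type cells, the hybrid can yield less than Ost1 alone because more is diverted to the vacuole.

That diversion, however, depends on the receptor Vps10, and your strain lacks its gene.

Use your standard vector. Clone GFP in frame, integrate one copy, and confirm amount and size on the blot you already plan. Labs report mixed leader rankings across proteins, so if you later change cargo, compare Ost1 alone, the hybrid and the complete α-factor leader.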